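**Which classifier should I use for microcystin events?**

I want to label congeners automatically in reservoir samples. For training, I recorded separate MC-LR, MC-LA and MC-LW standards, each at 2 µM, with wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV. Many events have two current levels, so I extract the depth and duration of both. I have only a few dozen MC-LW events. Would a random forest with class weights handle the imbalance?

**Best answer:** Record the training set again first. Aerolysin captures microcystins efficiently and can retain them for hundreds of milliseconds. In excess, they cause two-level blockades that often stick, so your classifier would probably learn overload features that dilute reservoir samples lack. An occupied pore would also explain the scarce MC-LW events. Class weights cannot repair those traces.

Use final cis concentrations of 50 nM for MC-LR and MC-LA, and at most 25 nM for MC-LW. Record all standards and unknowns at 160 mV, because MC-LW leaves too slowly at 100 mV. Check that events have one level and return to baseline. Dilute further if they do not, and record longer if they are clean but infrequent.

Gather over 500 events per congener across at least three pores. Your main feature should be percentage blockade, 100 × (I₀ − I)/I₀, where I₀ is open current and I is blocked current. Dwell times overlap too much to rely on. Peaks can shift in reservoir water, so verify predicted labels by spiking one standard at a time.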